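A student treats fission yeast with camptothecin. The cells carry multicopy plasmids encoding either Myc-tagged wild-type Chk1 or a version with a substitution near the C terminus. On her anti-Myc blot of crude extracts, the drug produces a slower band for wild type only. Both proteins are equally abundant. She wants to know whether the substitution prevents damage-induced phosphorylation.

1. Does her blot settle the matter?

No. Multicopy expression reduces the shifted fraction, and a mutation can make it undetectable even while wild type visibly shifts.

2. What should she do next?

She should immunoprecipitate Chk1 from 10 mg each of treated and untreated extract, then blot for phospho-S345 and Myc, including wild-type, S345A and vector controls.

3. How should she interpret the outcome?

A reproducible induced phospho-band is positive, however faint. Absence means "no detectable S345 phosphorylation" only with comparable recovery, a responding wild type and blank negative controls.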